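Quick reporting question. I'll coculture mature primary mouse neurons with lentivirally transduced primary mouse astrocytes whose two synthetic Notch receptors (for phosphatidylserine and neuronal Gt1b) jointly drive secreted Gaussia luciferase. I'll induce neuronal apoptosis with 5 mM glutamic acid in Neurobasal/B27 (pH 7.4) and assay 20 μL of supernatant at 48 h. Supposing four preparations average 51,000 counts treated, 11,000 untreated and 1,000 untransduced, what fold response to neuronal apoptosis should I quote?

Your astrocytes receive the glutamate too, so I would first consider whether they could die and supply their own phosphatidylserine. Millimolar glutamate can inhibit cystine uptake and deplete glutathione. However, primary astrocytes are far more tolerant than mature neurons, clear and metabolise glutamate efficiently, and have the protection of the antioxidants in standard B27. At pH 7.4, acid injury is not an issue either. To explain the extra 40,000 counts, astrocyte death would need to be substantial and also satisfy the Gt1b arm, whose ligand is mainly neuronal. That is unlikely, and a modest loss of sensor cells would tend to lower the signal. Since Gaussia is already secreted, lysis should release little extra compared with 48 hours of accumulation. Transduced astrocytes alone, with and without glutamate, would document this, and I would expect little difference.

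The other consideration is the label. This much glutamate can kill mature neurons by necrosis as well as apoptosis, and both make phosphatidylserine accessible. That leaves the ratio intact, but you should name the treatment and avoid implying that the sensor distinguishes between modes of death.

For the calculation, the 1,000 untransduced counts are assay background and should come off both readings. The untreated coculture is the proper baseline, since it includes receptor leak and spontaneous neuronal death. This gives (51,000 − 1,000)/(11,000 − 1,000) = 5.0, compared with 4.6 without subtraction. The 51-fold ratio to untransduced cells is only signal over background.

Quote an approximately fivefold, background-subtracted increase over untreated cocultures at 48 hours in response to glutamate-induced neuronal death. Calculate the ratio within each of the four preparations to report its spread.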